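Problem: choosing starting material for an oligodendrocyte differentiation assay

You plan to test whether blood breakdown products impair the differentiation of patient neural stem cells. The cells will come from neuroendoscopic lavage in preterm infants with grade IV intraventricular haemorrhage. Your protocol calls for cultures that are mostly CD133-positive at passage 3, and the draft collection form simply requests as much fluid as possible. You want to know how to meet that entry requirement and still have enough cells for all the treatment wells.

Likely difficulty: A request for maximum volume brings mostly lavage, and cultures grown from it are only about 25% CD133-positive at passage 3. They would miss your requirement. The bloody cerebrospinal fluid withdrawn before irrigation gives roughly two thirds. Adding lavage to it would probably lower that figure.

Remedy:

1. Rewrite the form and brief the surgeon ahead of the operation. The first fluid must go into a separate, labelled 50 mL syringe before any irrigant enters. Start the assay culture from that syringe only.

2. Pellet the cells at 370 × g for 10 minutes and plate them on Matrigel or poly-L-ornithine/laminin.

3. Supplement DMEM/F12 with 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, heparin at 2 µg/mL, EGF and FGF at 20 ng/mL each, and LIF at 10 ng/mL. Make the first medium change at 24–48 hours.

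4. Passage at 12,000 cells/cm², and record CD133, SOX2 and nestin at passage 3.

5. Fill your wells by expanding this culture. It doubles about every four days and retains a similar CD133-positive share at passage 7.

If the first fluid is lost or mixed: Culture what you have, and try magnetic CD133 sorting if it falls below your requirement.

If you need still more cells: Lavage does yield stem-like cells, and which fraction gives more in total is unknown. For the first few donors, plate the two separately at equal densities of live nucleated cells. Compare CD133-positive percentages and totals at passage 3, scaling to the whole of each fraction and correcting for cells discarded when splitting. If lavage contributes little, drop it. If it contributes a lot, maintain it separately, try sorting it to meet your requirement, and admit it to the assay once you have confirmed SOX2, nestin and differentiation.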